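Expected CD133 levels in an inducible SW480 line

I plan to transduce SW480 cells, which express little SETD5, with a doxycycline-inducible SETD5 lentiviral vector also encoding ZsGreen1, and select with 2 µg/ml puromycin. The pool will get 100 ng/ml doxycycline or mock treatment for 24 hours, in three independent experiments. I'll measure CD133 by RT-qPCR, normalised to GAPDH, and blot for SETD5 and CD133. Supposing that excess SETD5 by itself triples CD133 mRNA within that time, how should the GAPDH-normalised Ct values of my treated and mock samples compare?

I start from the fact that each PCR cycle roughly doubles the product, so three times as much transcript crosses threshold log2(3), or about 1.6, cycles earlier. The question is whether my comparison isolates that effect.

Could doxycycline or the induction machinery change CD133 independently? Doxycycline can inhibit mitochondrial translation and alter metabolism, but that is mainly a concern at microgram-per-millilitre doses or with longer exposure. At 100 ng/ml for 24 hours, I would expect little effect. Both groups carry the same vector and went through the same selection, and a day of transactivator activity or ZsGreen1 expression is unlikely to move CD133, or GAPDH, by anything approaching threefold. An empty-vector pool given doxycycline would confirm this, but it doesn't alter my prediction.

I also wonder whether leaky expression or nonresponding cells could compress the difference. Either would need to be substantial: if 80% of cells responded, I would still see 2.6-fold, or about 1.4 cycles. Puromycin selection should leave a largely inducible pool, and my SETD5 blot will reveal any serious leak.

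I therefore expect the treated samples to have a ΔCt (CD133 Ct minus GAPDH Ct) about 1.6 cycles lower than mock, with GAPDH itself essentially unchanged. That is a ΔΔCt of about −1.6, or roughly threefold relative expression, assuming near-ideal amplification. The blot should show clear SETD5 induction, while CD133 protein may lag behind its mRNA at 24 hours.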